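Cells that divide daily can stay blank when given brain extract containing seeds of clumped α-synuclein, the Parkinson's protein. To report a seed, they must grow visible aggregates from it, and slow aggregates possibly cannot keep up with division. Detection demands more than the seed's presence.

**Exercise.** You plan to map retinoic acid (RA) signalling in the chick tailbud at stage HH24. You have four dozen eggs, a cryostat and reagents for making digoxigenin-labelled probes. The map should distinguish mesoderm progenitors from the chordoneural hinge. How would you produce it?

**Solution.** Any target-gene stain reports a signal at second hand. Cells must both receive the signal and be equipped to transcribe that gene, so some responding cells may look empty. Here RA corresponds to the seed, and transcription to aggregate growth. An unsuitable target would shrink your map.

Which target suits must be learned empirically. The customary RARβ stains this tailbud weakly despite active signalling, whereas Crabp2 reveals it, possibly because its response elements differ (DR1/DR2 rather than DR5). Probe for Crabp2, and score sagittal and transverse sections. Trunk staining cannot establish tailbud sensitivity, so culture HH19-22 tailbuds for 24 hours with RAR and RXR antagonists (5 µM) or vehicle. Develop the stains together, expecting reduced Crabp2 in roughly three quarters of treated explants.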